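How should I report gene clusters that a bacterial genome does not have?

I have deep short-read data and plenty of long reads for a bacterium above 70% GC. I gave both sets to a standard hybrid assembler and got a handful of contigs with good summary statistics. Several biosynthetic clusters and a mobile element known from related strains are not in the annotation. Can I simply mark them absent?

Get a second assembly first, made entirely from your long reads. Tools such as Unicycler and hybrid SPAdes take their framework from short reads, which can cover extreme-GC regions very poorly. The resulting holes can hold whole clusters. Good statistics, PCR-free preparation and abundant long reads do not guarantee that they get filled.

Run a long-read assembler such as Canu, then polish with your short reads. You can usually skip that polishing with at least 40× of R10.4 data. Annotate both assemblies and compare them by nucleotide alignment, since leftover indels can defeat protein searches. Look especially at sequence unique to the new assembly, once contaminants and duplicated ends are removed.

For anything still missing, map raw long reads against a strain that has it. Mark it absent only when the long-read assembly lacks it and the reads give it no specific coverage. Otherwise, report an unresolved feature as "not detected" and name the method.

Reports from different labs disagree, and hybrids may be practically complete between 30% and 68% GC, so use this comparison to test your own case.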